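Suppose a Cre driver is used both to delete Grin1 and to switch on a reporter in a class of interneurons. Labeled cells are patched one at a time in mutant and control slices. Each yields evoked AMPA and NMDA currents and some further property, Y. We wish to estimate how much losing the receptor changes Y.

Reporter activation and Grin1 deletion are separate recombination events. If a fraction f of labeled cells shifts by D and the others are unchanged, the pooled shift is fD.

For Htr3A-Cre BAC neurogliaform cells, f is provisionally one half, with only a quarter of labeled cells fully null, at both one and three weeks. For Nkx2.1-Cre and the identical allele, f approaches one. Hence f must be measured per driver.

To recover D, calculate every cell's NMDA/AMPA ratio and cut at the matched controls' lower limit, roughly 1. Then D is mean Y below the cutoff minus mean Y among escapers sharing those slices.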